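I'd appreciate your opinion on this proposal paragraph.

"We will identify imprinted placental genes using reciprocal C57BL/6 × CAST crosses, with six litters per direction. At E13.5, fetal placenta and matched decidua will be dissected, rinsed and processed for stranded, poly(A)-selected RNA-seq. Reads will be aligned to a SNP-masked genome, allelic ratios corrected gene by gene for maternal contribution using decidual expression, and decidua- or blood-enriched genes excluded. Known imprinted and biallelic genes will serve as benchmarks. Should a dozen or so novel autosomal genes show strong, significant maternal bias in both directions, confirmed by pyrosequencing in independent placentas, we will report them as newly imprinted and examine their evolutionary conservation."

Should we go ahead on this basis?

Reciprocal crosses separate parental origin from strain effects on the assumption that the RNA comes from the offspring. That is nearly true of an embryo, but the placenta contains maternal cells that dissection and rinsing cannot fully remove. Because each inbred mother carries only the allele scored as maternal, her transcripts mimic imprinting in both directions.

Mapping bias and strain-specific regulation are lesser concerns. SNP masking reduces the former, and both favour a strain rather than a parent, so the reciprocal design should expose them.

The harder question is whether the contamination safeguards suffice. They should handle ordinary carryover of decidua and blood, but the correction assumes that maternal cells inside the placenta express genes as the sampled decidua does. Maternal leukocytes lodged among trophoblast may differ in both composition and activation. A gene strongly expressed in those cells, but weakly in bulk decidua, blood and fetal cells, would escape exclusion, receive little correction and appear strongly maternal. Such genes may be rare, but a genome-wide screen selects for them, and only a dozen are needed to explain the proposed result.

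Pyrosequencing independent placentas would reproduce this artefact because the same maternal cells would be present. The benchmarks could also behave perfectly, since contamination affects each gene differently. A set of new candidates that are all maternal should therefore increase suspicion.

The screen can go ahead, with one addition before any gene is reported as imprinted. Candidates should be retested after transferring reciprocal hybrid embryos into recipients whose alleles are distinguishable from the genetic mother's, such as a suitable third strain. True imprinting will still favour the egg donor's allele, whereas contamination will follow the recipient. It is uncertain how many candidates would fail, but the risk is substantial enough that the evolutionary analysis should wait.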